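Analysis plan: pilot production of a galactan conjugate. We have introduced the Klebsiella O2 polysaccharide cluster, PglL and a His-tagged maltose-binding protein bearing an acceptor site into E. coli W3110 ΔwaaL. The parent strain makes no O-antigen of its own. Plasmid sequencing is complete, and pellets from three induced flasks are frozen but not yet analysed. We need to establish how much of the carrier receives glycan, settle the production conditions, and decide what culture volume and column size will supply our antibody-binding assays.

We will measure conversion in the present host and, if it is low, test deletion of wbbH through wbbL before tuning induction or scaling up. W3110 is a K-12 strain that lacks O-antigen because wbbL is disrupted. Its other O-antigen genes survive the waaL deletion and can suppress foreign glycosylation. Where they do, removing them can raise sugar yield roughly tenfold. Some systems convert well with them present, so the decision will rest on our own baseline.

1. We will confirm by PCR which native O-antigen genes remain.
2. We will run the frozen samples on an unsaturated anti-His blot. Conversion is G/(G+U), where G is the whole ladder and U is the unmodified band, both corrected for background. Glycan-specific serum and a control without PglL will verify the ladder.
3. We will confirm galactan synthesis by immunostaining a ligase-positive strain carrying the cluster. A positive result will not be taken as evidence of efficient transfer.
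4. If most carrier is modified, we will keep the host. Otherwise, we will remove the five genes by lambda Red recombination and excise the marker, preserving wecA and the genes needed for precursor supply.
5. Both hosts will then receive identical plasmids and 1 mM IPTG at an OD600 of 0.6-0.8, followed by 10-12 hours at 30 °C.
6. We will report conversion alongside purified conjugate sugar per litre, since reduced carrier expression alone can raise the fraction. Columns will be sized from pilot yields in the chosen host.
7. If conversion remains poor, we will examine glycan supply and the balance between PglL and carrier expression.

Evidence for the deletion covers few systems, and its mechanism is unsettled. It could lower yield if the pathway borrows a deleted enzyme. Any improvement will be attributed to the block as a whole, because this design cannot identify a responsible gene.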